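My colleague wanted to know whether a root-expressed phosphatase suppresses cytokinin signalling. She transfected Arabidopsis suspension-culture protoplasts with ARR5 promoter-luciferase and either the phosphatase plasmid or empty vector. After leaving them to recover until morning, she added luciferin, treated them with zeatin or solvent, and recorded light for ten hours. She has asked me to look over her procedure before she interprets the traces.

This design leaves too little induction to test inhibition. An overnight rest raises basal luciferase and masks most of the response, and luciferin equilibration cannot be relied on to restore it. She should repeat the experiment, starting readings six hours after transfection and adding zeatin at seven. Even then, ARR5 alone responds weakly, apparently because endogenous B-type regulators are limiting, so she should include 1 µg ARR2 plasmid per 200,000 protoplasts. She can then subtract the mock area from the zeatin area after treatment and compare that difference with and without phosphatase.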